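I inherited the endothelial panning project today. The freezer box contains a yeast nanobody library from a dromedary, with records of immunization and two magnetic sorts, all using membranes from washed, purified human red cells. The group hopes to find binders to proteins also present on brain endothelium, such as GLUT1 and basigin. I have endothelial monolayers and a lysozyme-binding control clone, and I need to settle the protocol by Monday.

My first question is what else came along with those membranes. Preparations from microvessels or other solid tissue can bring extracellular matrix. Clones against it then stick to a monolayer's matrix and beat an irrelevant control. With that history, I would subtract on the target cells' decellularized matrix every round and compare cell recovery with matrix recovery.

But these membranes came from washed red cells, which make no matrix and have no basement membrane. Neither immunization nor sorting favored matrix binders, so I will pan directly.

I will block confluent wells for 30 minutes in PBS with 1% BSA, keeping everything at 4°C. Each well of a six-well plate gets 8 × 10⁶ induced yeast, with enough wells for tenfold coverage. After two hours of rocking and three washes, I will scrape into SD-CAA, plate dilutions, and regrow the rest.

I will repeat until the fraction recovered clearly exceeds that of the lysozyme clone, then test individual nanobodies in soluble form on live cells and sections.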